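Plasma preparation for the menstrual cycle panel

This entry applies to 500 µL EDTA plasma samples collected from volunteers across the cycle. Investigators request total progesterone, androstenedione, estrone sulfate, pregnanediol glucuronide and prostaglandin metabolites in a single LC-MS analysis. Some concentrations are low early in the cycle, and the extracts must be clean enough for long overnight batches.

Treat the plasma with proteinase K before removing its protein. Direct precipitation can trap bound analytes, and phosphoric acid pretreatment can depress their recovery.

1. Mix with internal standards for 5 minutes at 4 °C to distribute them.
2. Pipette in 10 µL of proteinase K (20 mg/mL) and 10 µL of CaCl2 (0.25 M). Agitate vigorously at 37 °C for 15 minutes. This is the key step, and it probably works by dismantling carrier proteins.
3. Add 250 µL of ZnSO4 (0.1 M) and 500 µL of chilled methanol, because leftover protein fouls the column.
4. Shake, then spin at 3,200 × g, each for 10 minutes at 4 °C, to clear the precipitate.
5. Combine 750 µL of supernatant with 450 µL of water, since HLB retains the panel at 25% methanol.
6. Load onto 20 mg of conditioned HLB. Remove salts with water and then 5% acetonitrile, and elute with acetonitrile, using 1 mL each.

Independent confirmation is limited, so verify the gain against undigested aliquots using raw areas. Check stability at 37 °C before adding any parent prostaglandin to the panel.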